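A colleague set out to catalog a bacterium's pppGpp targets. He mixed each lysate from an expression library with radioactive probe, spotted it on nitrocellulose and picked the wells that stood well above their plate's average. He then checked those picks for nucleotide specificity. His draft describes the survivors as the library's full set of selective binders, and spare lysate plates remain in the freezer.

The claim of completeness goes too far. His specificity checks could classify the original picks, but could never add a protein. Because GTP-binding proteins in lysates also take up pppGpp, a selective binder may have looked ordinary against a high, variable background.

He should thaw the spare plates and rescreen everything, including the negatives, in 100 µM unlabeled GTP. A small pilot should come first to show that empty-vector and GTPase signals drop while an established selective binder stays clear of background. If that fails, he should vary the concentration.

For each well, he should subtract the plate mean from its fraction bound and divide by the plate standard deviation, keeping the screens separate and excluding controls. A score above 2.5 in either screen earns follow-up. Original picks that vanish stay listed as probable binders of both nucleotides.

New picks need a look at their raw fractions and a purified-protein binding curve, since reduced scatter alone lifts scores. There is little evidence on how many to expect, and he may find none.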